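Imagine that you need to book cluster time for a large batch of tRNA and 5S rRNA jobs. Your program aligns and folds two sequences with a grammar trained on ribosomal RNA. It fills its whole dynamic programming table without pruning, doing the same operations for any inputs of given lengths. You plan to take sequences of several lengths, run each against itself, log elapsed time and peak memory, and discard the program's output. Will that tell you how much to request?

It will, and it is worth seeing why. There is an occasion for worrying about self-alignment, and that is when somebody uses the predicted structure. Give a grammar like this the same tRNA or 5S rRNA twice, and it calls too many base pairs. It finds about as many real ones as its single-sequence parent, but its positive predictive value is some 10 points worse.

Now look at what you are keeping from these runs. You keep seconds and bytes, and the structures are thrown away. The work of filling the table is set by the two lengths, so a sequence and its copy cost what any two sequences of that size cost. Whether the winning parse contains wrong pairs has no bearing on your booking.

So do the ordinary thing. First, pick sequences covering the lengths in the batch, from the shortest tRNA to the longest 5S rRNA. Include the top of the range, because the cost of simultaneous alignment and folding climbs steeply with length.

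Second, run each against itself on the type of node you intend to book, with the build and settings you will use in production. Repeat each run a few times, as you would for any timing, and note the median time and the highest memory use.

Third, sort the real jobs into length classes. Where the two inputs differ in length, classify the job by the longer one, which gives a comfortable estimate. Multiply the number of jobs in each class by its measured time, and add up the classes.

Fourth, set the memory limit for each class from its measured peak, and add your customary margin to both time and memory.

Run the self-alignments just as you planned, and put those totals on the request.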